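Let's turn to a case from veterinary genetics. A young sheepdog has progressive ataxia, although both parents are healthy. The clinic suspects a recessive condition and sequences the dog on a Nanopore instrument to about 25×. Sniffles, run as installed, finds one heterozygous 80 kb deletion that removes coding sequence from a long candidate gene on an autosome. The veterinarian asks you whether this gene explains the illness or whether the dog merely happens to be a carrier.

Your answer for now is "undetermined". A caller can be right about one deletion and silent about a bigger one on the other chromosome. Why? Beyond 50 kb, Sniffles 2.2 divides the depth in the middle of a deletion by the depth beside it and wants less than roughly 0.66. Losing one copy gives 0.5, so a little unevenness can throw out a real event.

First, and above all, look at coverage yourself. Plot the gene with a few megabases on both sides, using normal regions to pick bins that separate real shifts from noise. Divide by the diploid baseline and double the result to get copy number. Ratios of 0.5, 1.5 and 2 point to deletion, duplication and triplication.

Second, call again with `--long-del-coverage 1.5 --long-dup-coverage 1.1` and see what changes. A missing deletion may now appear. You have lowered the bar, so demand matching depth and junction reads.

Third, don't expect that rescue for large gains. They can be obvious in your plot and stay uncalled through tuning and realignment. Use depth or optical mapping, and believe a call only when its edges fit the coverage.

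Fourth, if you have two variants, show that they lie on opposite chromosomes. Dosage assays can't tell you. When reads won't bridge them, use optical mapping above 100×, with a molecule N50 over 230 kb, but keep sequencing for exact breakpoints. Optical maps can also expose balanced rearrangements, which depth and SNP arrays miss.

You may say "carrier" only once the other exons have normal dosage and both relaxed and small-variant calling yield no credible second hit.

The evidence here is thin and comes from human cells and one caller. It gives us no size threshold, miss rate or false-positive rate, so test your pipeline on animals with known variants.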